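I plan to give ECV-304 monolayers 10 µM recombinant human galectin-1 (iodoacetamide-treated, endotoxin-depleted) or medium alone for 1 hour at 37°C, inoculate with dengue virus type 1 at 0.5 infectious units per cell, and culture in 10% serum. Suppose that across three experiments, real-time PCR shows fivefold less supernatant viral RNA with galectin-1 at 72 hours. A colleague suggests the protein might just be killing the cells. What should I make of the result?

Let's follow the RNA from inoculum to PCR tube. First, virus has to attach and enter. Galectin-1 binds glycans on cells and potentially on virions, so it could divert virus here, which would be real inhibition. Any inoculum left behind also counts in the PCR, but a similar background in both arms would shrink the difference.

Next, living cells copy the genome, and this is where our colleague's idea enters. For cell loss alone to explain fivefold less RNA, we would need roughly 80% fewer productive cells, or somewhat smaller losses compounded over successive infection rounds. Either should leave a visibly damaged monolayer. Is that likely? Galectin-1 can kill susceptible cells, notably activated T cells, but it is not a general poison, and ECV-304 is a robust adherent line, here growing in 10% serum. Iodoacetamide treatment protects the lectin against oxidation, and the free reagent, which is toxic, is removed by routine desalting. Endotoxin has been depleted too. Killing on the required scale is unlikely.

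Finally, genomes leave in particles, stay inside cells, or spill out when cells die. We discard the cells and extract the supernatant, so fewer genomes made and fewer released look alike. Could the lectin simply hold finished virions on the monolayer? It might hold some, but serum glycoproteins compete for it, and retention would still mean less free virus. Extraction denatures the lectin, so it should not hide RNA in the fluid we collect.

We should therefore read this as galectin-1 reducing dengue type 1 output about fivefold, most likely through a real antiviral effect. A viable cell count on uninfected, identically treated wells at 72 hours would answer our colleague cheaply, and we expect little difference. The result does not identify the inhibited step, and we would need a focus assay to state the reduction in infectious virus.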